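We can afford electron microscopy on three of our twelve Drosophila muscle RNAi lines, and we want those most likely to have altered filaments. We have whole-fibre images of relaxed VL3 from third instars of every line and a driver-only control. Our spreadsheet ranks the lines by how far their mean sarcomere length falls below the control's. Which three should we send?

Start from what produces each ranked value. Sarcomeres lengthen with growth, even during the third instar, so approximate sarcomere length as S = a + bF + g, where F is fibre length and g is the knockdown's own effect. Subtracting the control gives

ΔS = g + bΔF.

Your ranking therefore also rewards lines for being small. At worst, a 10% size deficit takes about 0.85 µm off an 8.5 µm sarcomere, rivalling real effects of 1–1.5 µm.

To isolate g, bring ΔF near zero. Measure each VL3 between its attachments and plot S against F within lines, since evidence for b varies between labs. Fix a shared window, perhaps 400–500 µm, average eligible fibres per larva, check balance, record exclusions and rank again. Recollect lines with little overlap. For hypercontracted lines, keep both estimates and compare body mass.

The remainder can still mislead. Tubby shortens sarcomeres, so exclude carriers, and weak contraction can lengthen them, so assay crawling. Then choose your three.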